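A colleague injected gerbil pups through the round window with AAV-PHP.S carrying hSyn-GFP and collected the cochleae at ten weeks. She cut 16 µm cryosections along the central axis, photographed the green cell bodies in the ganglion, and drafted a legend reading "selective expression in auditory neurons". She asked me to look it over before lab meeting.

That legend could misdescribe an ear in which most inner hair cells are also green. The hSyn promoter does not keep this vector's expression neuronal after neonatal delivery, and her sections catch too few hair cells to establish selectivity. She should cut any remaining intact cochleae into roughly 220 µm vibratome slices perpendicular to the modiolus, exposing hair cell rows alongside their neurons. After staining for GFP, calretinin and parvalbumin, she should count positive and total cells of both types in every turn. Until then, "selective" should go.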